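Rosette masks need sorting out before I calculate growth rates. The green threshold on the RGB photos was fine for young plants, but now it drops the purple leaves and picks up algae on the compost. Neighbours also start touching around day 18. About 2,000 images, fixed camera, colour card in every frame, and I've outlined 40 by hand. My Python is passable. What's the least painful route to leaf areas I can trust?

I'd train a random forest pixel classifier on your 40 outlines, then separate neighbours with a watershed seeded from the pot positions. It runs on a laptop with scikit-image and scikit-learn, and can learn both purple leaves and the texture that distinguishes algae.

- Correct each frame's colour from the card, for which PlantCV has functions, and use the card's size to convert pixels to mm², provided it sits near leaf height.
- Train on 30 outlines and hold back 10, ideally from different trays. Include purple leaves, algae and late dates in both sets.
- Convert to Lab colour and use multiscale_basic_features with sigmas from 1 to 16. Sample a few thousand pixels per class per image, with plenty of algae in the background class, and start with 100 trees.
- Remove specks and keep regions near each pot centre. Fill only tiny holes, since gaps between leaves are real.
- Once plants touch, seed the watershed with each plant's slightly eroded mask from the previous image.

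On the held-back images, aim for Dice overlap around 0.95 and areas within about 5% of your outlines. Check especially that the error doesn't change with age or treatment, because that biases growth rates. Then run the lot, save outline overlays, and plot log area against time for each plant. Jumps and drops show you which overlays to inspect.

If algae still get through, add the failures to the training set, then fall back on fine-tuning a pretrained U-Net, preferably with a GPU. If you'd rather paint labels than write code, ilastik does the same kind of pixel classification with batch processing.

A watershed can't recover hidden leaf, so end each plant's series when it overlaps its neighbours appreciably. If the first 18 days answer your question, stop there and skip the splitting entirely. Report the result as projected rosette area, and compare images from the same time of day, since leaves rise and fall daily.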